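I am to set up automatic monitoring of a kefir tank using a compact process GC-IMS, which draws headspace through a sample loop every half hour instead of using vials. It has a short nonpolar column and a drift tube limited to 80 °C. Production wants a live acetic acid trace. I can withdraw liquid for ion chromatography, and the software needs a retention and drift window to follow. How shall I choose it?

A window drawn around an acid standard can collect other compounds. On one 5%-phenyl setup, ethyl acetate plus diacetyl reproduce three acetic acid peaks, and kefir with hundreds of mg/L may give no detectable acid signal. Other labs fare better with that same phase, so I can't predict our analyser's behaviour from its specifications.

I'll feed the loop each compound separately. Next I'll look at similar tank samples whose chromatography shows at least as much acid. Should the candidate peaks be absent there, those fitting my own ester or diacetyl runs get tentative new names, and no others do.

I also need a response test: one kefir, plain and with twice its acetic acid, both at the same pH. I'll discard any window that doesn't rise.

If diacetyl overlaps, heating to around 120 °C would be the move, but our tube can't reach that. For either interference, I'll try a polar column and repeat these checks.

Production gets a live trace when I have a separated, responsive peak, and ion chromatography numbers until then.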